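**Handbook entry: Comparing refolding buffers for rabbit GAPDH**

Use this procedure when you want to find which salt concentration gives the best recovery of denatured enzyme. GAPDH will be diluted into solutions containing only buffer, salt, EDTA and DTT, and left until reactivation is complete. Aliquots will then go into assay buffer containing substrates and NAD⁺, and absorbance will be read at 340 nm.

Initial rates understate recovery when GAPDH is refolded with trigger factor, which holds largely folded monomers and delays their assembly into active tetramers. These mixtures and assays contain no chaperone, so the standard short measurement applies.

1. Keep native GAPDH in each test buffer at the same concentration, with matching residual denaturant. This separates effects on activity from effects on refolding.

2. Equilibrate the assay solution to a single temperature, because rates depend on it.

3. Record a blank without enzyme, so that background drift can be subtracted.

4. Add the sample, mix, and record for about a minute. A brief run keeps substrate consumption and product buildup small.

5. Fit the opening straight portion. If it flattens too soon to fit, use less enzyme so that rate stays proportional to the amount added.

6. Calculate yield as 100 × refolded initial rate / native initial rate. Average three independent refolding reactions, since mixing during dilution can vary.

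Report these initial-rate yields and adopt the buffer with the highest reproducible value.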